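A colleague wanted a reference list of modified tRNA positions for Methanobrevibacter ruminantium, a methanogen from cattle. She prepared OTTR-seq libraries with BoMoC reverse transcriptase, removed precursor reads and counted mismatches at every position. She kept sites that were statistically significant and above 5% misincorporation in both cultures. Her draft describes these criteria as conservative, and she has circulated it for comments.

The criteria are too loose for G and C. With this protocol, apparently unmodified G and C positions often exceed 5%. Their errors recur across cultures, and at high coverage they can pass even a test against their own base's background.

Keep adjusted p < 0.05, but require rates above 10% at G/C and above 5% at A/U for high confidence. List weaker significant sites as moderate-confidence, since some will be real. These cutoffs are empirical, so plot rates by reference base and raise any cutoff that much of the background exceeds.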